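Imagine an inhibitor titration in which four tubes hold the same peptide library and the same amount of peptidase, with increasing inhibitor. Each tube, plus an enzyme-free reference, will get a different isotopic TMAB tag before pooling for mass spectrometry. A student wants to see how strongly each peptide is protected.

**Would a higher signal from a His-containing peptide establish protection?**

No. In carboxypeptidase D dose experiments, TMAB peptides containing Cys, Tyr or His vary across channels without tracking enzyme. Similar variation here could resemble inhibition.

**How can the student check?**

Reassign tags between replicates. Real protection follows the inhibitor, while reagent effects follow the tag.

**Which peptides belong in the curves?**

Use those lacking all three residues, a workable restriction with no proven edge over using everything. Discard the others, even when unmodified, and report their protection as untested.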